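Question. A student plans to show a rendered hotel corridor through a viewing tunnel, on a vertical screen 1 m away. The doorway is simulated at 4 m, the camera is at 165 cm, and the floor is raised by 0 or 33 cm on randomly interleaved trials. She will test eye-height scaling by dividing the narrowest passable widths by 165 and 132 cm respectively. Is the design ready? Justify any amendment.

Model answer. Fatigue is the familiar objection to a long threshold task, but interleaving makes it affect both conditions alike.

The important assumption is that a change made to the stimulus equals the change perceived. Wherever responses are standardised on that assumption, incomplete use of a cue cannot be distinguished from full use of a cue that seemed to change less.

Here geometric eye height falls by 20%. Suppose that experienced height falls by only 10%, and critical width follows it exactly. Her ratio is multiplied by 0.9/0.8, an increase of 12.5%, and she rejects scaling in an observer who scales perfectly. The risk is real, because perceived eye level can rise with a depicted floor. It can also lie above or below the vanishing point by something like a quarter of eye height. The cause is unknown, and no standard adjustment is available.

She should therefore measure subjective eye height in each observer at each floor level. After the passability trials, with posture and tunnel unchanged, she should present both scenes in random order with a 90 cm doorway, plus a blank screen. Observers set a line to eye level six to ten times per scene, half from above and half from below. If h is the screen distance from that scene's doorway base to the mean setting, H = hD/d, which here is 4h.

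Because scaling to H is itself unproven, she should report critical width over H alongside the geometric ratio, comparing each across floors within observers, with confidence intervals.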